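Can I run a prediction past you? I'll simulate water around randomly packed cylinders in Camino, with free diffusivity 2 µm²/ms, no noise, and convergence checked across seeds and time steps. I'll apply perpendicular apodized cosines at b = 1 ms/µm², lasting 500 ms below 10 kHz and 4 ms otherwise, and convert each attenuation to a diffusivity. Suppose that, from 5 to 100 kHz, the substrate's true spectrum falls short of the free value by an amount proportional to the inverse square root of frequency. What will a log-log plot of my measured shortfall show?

I'll picture one water molecule during the waveform. At 10 kHz a cycle lasts 0.1 ms, in which it moves roughly 0.6 µm along the gradient, and at 100 kHz it moves roughly 0.2 µm. Its motion looks restricted only when it is about that close to a wall. That thinning boundary layer gives the inverse square root law. The walls don't change with time, so a molecule in the short run samples the same equilibrium as one in the long run.

My first concern is whether 4 ms defines the frequency well enough. The spectral lobe broadens from roughly 2 Hz to 250 Hz at the switch. But even at 10 kHz there are 40 cycles, and the width is only about 2.5% of the centre frequency. Across that lobe the shortfall changes by roughly 1% either way, and the two sides largely cancel. Side lobes and apodization add small corrections. I would need a waveform of just a few cycles, or a sharp spectral feature, to get a substantial mismatch.

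I also wonder whether 4 ms lets each molecule sample enough surroundings for the attenuation to give the mean diffusivity at this b-value. It travels roughly 4 µm, so in wide gaps some molecules will meet walls and others won't. However, even those starting near a wall generally spend only part of the 40 or more cycles in the boundary layer. Their attenuations differ modestly, so I estimate a bias of at most a few percent of the shortfall, which is small against its roughly 4.5-fold change over the range.

I expect an essentially straight line with slope close to −1/2 from 5 to 100 kHz, with the two waveform durations joining at 10 kHz without an appreciable step or change of slope.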